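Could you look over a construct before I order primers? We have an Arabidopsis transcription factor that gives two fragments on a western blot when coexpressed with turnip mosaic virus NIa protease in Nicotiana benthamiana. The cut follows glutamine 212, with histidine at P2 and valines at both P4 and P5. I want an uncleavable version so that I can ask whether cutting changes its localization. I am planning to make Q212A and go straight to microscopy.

Replacing the P1 glutamine with alanine is standard, but here it may leave the protein cleavable. Read your mutant one residue upstream: the P5 valine becomes P4, and the new alanine becomes a favorable P1′. That probably permits cutting after the histidine.

Change both histidine 211 and glutamine 212 to alanine. Then recheck registers one or two residues either way for valine at P4 with a small P1′. Evidence for this remedy comes from one protein, so before imaging, blot wild type and both mutants with active and inactive protease, and require that the fragments disappear.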